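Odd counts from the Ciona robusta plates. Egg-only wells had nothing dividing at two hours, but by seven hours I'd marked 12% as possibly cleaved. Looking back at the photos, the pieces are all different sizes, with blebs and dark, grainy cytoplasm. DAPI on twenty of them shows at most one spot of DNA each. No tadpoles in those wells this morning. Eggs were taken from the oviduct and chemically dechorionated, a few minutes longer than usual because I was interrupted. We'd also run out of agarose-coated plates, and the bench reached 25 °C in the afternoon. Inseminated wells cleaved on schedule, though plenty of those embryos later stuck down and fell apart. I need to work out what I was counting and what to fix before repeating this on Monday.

I was almost certainly counting dying, fragmenting eggs. Seven-hour embryos would have many nuclei, so uneven blebs with at most one DNA spot argue against selfing or stray sperm.

Overlong dechorionation is the likeliest cause, worsened by bare plastic, which also explains the stuck embryos, and the heat.

For Monday, I'll pour 1% agarose plates beforehand, watch the dechorionation, stop once most chorions are off, wash gently four times and incubate at 18 °C. I'll score even cleavage at two hours and check doubtful eggs with DAPI.

Comparing intact and dechorionated eggs on coated and bare plastic will separate the causes. If dechorionated eggs still fragment on agarose, I'll make fresh solution and shorten the exposure. If intact eggs do too, I'll change animals.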